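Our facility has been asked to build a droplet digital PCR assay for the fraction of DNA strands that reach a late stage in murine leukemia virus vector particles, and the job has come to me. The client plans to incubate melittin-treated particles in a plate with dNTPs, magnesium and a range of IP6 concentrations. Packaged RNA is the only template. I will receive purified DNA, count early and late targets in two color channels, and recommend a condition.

Counting droplets will make the measurement precise, but it cannot recover DNA that was never made. The chemistry upstream is the same as for a qPCR readout, and every planned well lacks ribonucleotides. I would probably be picking the best of several feeble reactions.

I will ask for 6.7 mM ATP, from a neutralized stock, across the plate. One extra row should replace it with 6.7 mM CTP, which ought to work too, and another should have neither. That checks the dependence in the client's buffer, where different dNTP or free magnesium levels might alter it. Wells without dNTPs will reveal carried-over DNA.

Extending the IP6 range upward is no substitute. Cores survive better at millimolar IP6, but synthesis is best around 40–80 µM, so I will center the series there. GTP and UTP likewise protect cores without supporting full copying.

After ten hours at 37 °C, I will compare Poisson-corrected, background-subtracted late copies per input, along with the late-to-early ratio. My recommendation will rest on those DNA counts.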